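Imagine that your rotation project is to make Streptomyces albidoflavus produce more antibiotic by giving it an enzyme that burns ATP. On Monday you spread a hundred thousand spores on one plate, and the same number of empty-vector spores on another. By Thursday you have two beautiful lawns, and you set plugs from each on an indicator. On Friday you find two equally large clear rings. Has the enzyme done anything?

It may have. Crowding can turn antibiotic production on, probably because the food runs out, so your control may be short of energy too. Compare the strains at about a thousand spores per plate, where the control has a better chance of staying quiet. Laboratories disagree about this effect and that number is only a starting point, so plate ten thousand and a hundred thousand alongside, and watch where the control wakes up. Before you give up, run LC-MS, because rings that look alike can hide very different amounts of compound.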